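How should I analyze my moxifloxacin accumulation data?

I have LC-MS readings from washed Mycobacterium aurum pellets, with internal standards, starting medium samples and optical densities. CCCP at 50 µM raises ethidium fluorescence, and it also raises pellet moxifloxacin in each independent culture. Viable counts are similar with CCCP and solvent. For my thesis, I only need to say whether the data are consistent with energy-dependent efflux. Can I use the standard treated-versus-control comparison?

Yes, you can. The case to worry about is one where CCCP raises ethidium but leaves the drug unchanged, and someone concludes that proton-driven pumps are not involved. The dye cannot validate that negative result. Your moxifloxacin signal itself rises, so you have no negative result to explain and can proceed normally.

1. Pair each CCCP sample with the solvent control from the same culture. Confirm that the two shared the same drug concentration, cell density, incubation time and cold washes, since handling differences can change how much drug remains in a pellet.

2. Divide each moxifloxacin signal by its internal standard signal, for both pellets and starting medium. Check that the readings fall within the instrument's linear range.

3. Use these normalized values to obtain A = pellet signal / (initial medium signal × optical density). This accounts for variation in the drug supplied and the amount of cells.

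4. Work out A(CCCP) / A(solvent) for every culture. Average repeat injections beforehand, because they are not independent biological observations.

5. Take the logarithms of the ratios, calculate their mean and its confidence interval, and convert back to fold changes. Plot the individual cultures as well. An interval lying above one supports a reproducible increase.

6. Present the ethidium readings and viable counts alongside the drug data. The counts argue against widespread killing as the explanation for the increase.

If the interval supports it, write that CCCP increased moxifloxacin accumulation, consistent with energy-dependent efflux. Keep the words "consistent with," because disturbing the proton gradient can also change how an ionizable drug distributes across the membrane. Avoid assigning a transporter family, as CCCP can lower ATP levels too.

Identifying the responsible protein would be a separate project requiring genetics. For the claim you want to make in your thesis, the comparison you already have is sufficient.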